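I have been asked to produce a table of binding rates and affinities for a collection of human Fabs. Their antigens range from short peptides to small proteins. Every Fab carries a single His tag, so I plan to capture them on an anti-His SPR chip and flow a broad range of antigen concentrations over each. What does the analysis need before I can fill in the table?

A quick batch of global 1:1 fits could fill my table with constants from curves that the model cannot describe. In this format, some pairs lose signal partway through association at high antigen concentrations, and the peptides show it most. Double referencing does not remove the decline, because a blank without antigen cannot reproduce something that depends on antigen.

So I will collect duplicate two-fold series, double-reference them, and view the top concentrations first. What matters most is ending each association window before any downward turn. I will fit what remains to y = Beq × (1 − exp(−kobs × t)), with Beq as the plateau, and read kon from the slope of kobs versus concentration.

Dissociation gets its own fit for koff, decaying to zero unless the artifact displaces the final baseline and calls for a free offset. This yields reproducible numbers, though possibly with some residual bias.

Pairs too fast for rate fitting will get a KD from a one-site fit of their plateaus before the decline. For all the others, I will enter the separately fitted rates and KD = koff/kon.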